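Surveys of fungus-farming ants aim to establish which species carry certain bacteria on their body surface. Grinding whole ants also releases nearly identical gut bacteria, which can pass for surface residents. Surface plates and guts must be sequenced separately.

Spectra of purified photosystems are meant to reveal built-in pigments. Loosely attached carotenoid absorbs too, and can mimic a mutation's effect until further gentle purification removes it. Both methods pool adjacent material and give it one address.

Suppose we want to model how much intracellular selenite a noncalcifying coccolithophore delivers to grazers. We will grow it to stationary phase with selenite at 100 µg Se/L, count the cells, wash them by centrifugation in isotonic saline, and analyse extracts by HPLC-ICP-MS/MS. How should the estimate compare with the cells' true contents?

Here again, everything recovered is assigned to one place.

| Case | Wanted | Also counted |
|---|---|---|
| Ant | Surface bacteria | Gut bacteria |
| Photosystem | Built-in pigment | Loose pigment |
| Alga | Internal selenite | Surface selenite |

Expect an overestimate, because saline leaves bound selenite behind. The model would make the cell interior too rich in inorganic selenium.

These cells cannot be dissected like ants, so follow the pigment approach and strip gently. The additive is a matter of selenite chemistry: phosphate removes more than saline does, while largely preserving organic selenium.

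- Wash three times by centrifugation in cold 0.6 M NaCl, 2.4 mM NaHCO₃ and 25 mM sodium phosphate, pH 7.5.
- Compare extracts after each wash. Selenite should approach a plateau with organic peaks unchanged.
- Enter the remainder in the model as putative, wash-resistant selenite.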